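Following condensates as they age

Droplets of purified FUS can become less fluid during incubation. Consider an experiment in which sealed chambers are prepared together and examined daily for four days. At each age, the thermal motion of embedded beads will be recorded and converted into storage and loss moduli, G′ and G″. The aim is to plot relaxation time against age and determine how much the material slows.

Choose the model afresh at every age. It is tempting simply to follow the reciprocal of the angular frequency where the moduli meet. In certain reconstituted condensates, however, this value is closer to the shorter of two relaxation times that differ by at least a factor of five. The changeover comes when the fast mode's viscosity exceeds around a quarter of the slow mode's. Whether FUS does this at a given age has to be checked. If the balance changes during incubation, a crossover plot could distort the course of aging.

Begin by fitting each day's two moduli together to

G′(ω) = Σ Gᵢ(ωτᵢ)²/[1 + (ωτᵢ)²],

G″(ω) = Σ Gᵢωτᵢ/[1 + (ωτᵢ)²].

Use one Maxwell term first, followed by two. Each has viscosity ηᵢ = Gᵢτᵢ, with subscript 0 for fast and 1 for slow. When τ₀ is effectively zero, replace the fast term with a contribution η₀ω to G″ alone.

Next, inspect the residuals. This is the most important step in an aging experiment, because a description that serves simple droplets may fail for old or gel-like ones. Systematic deviations from the two-term curves, or a G′ that levels off at low frequency, mean that you should present the spectra without assigning a terminal relaxation time.

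Where two terms do describe the data, repeat the fit without the lowest frequency or two. An unstable τ₁, or a rate 1/τ₁ beneath the measured angular frequencies, calls for longer recordings. Keep these short relative to aging itself, and otherwise identify the value as apparent within the recorded band. For samples that still flow, compare η₀ + η₁ with long-time bead diffusion in a separate recording.

Finally, assemble the aging curve. Use the inverse crossover on days when one term is enough or a well-defined τ₁ confirms it. On days when two terms clearly reveal a much longer time, list τ₀ and η₀/η₁ and plot τ₁ with its confidence limits.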